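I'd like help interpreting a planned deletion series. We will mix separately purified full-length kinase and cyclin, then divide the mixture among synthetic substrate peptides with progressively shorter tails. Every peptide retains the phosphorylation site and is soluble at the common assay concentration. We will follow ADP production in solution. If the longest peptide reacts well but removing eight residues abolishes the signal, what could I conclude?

Most people would worry that short peptides escape capture on a filter, but your solution assay has no capture step.

Combining deletions with a rebuilt complex raises another thought, since an incomplete protein can fail when made without the neighbours that maintain its shape. A truncated enzyme may bind added partner and stay inactive despite working after co-expression, probably because it needs a chaperone from the start.

For that to distort a series, the enzyme must differ between samples. Your deletions are all in the substrate. Every well receives the same intact kinase and cyclin, and the longest peptide would demonstrate that this very mixture is active.

Go ahead with mixing. That result would show that the eight residues are needed for detectable phosphorylation of this peptide at the concentration tested.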